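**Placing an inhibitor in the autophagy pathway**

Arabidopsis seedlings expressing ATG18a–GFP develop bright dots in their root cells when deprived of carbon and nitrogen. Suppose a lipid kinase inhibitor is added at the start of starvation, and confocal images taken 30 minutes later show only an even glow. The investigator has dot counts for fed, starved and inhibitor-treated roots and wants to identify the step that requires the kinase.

These counts establish only that detectable puncta are lost. ATG18 scattered over tiny membranes looks like free ATG18, so images can place a block too early. Measure membrane association and ATG8 lipidation separately.

Repeat the three treatments exactly. Homogenize roots in cold, detergent-free sucrose buffer, clear twice at 1,600 × g for 15 minutes, reserve some lysate, and centrifuge at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG18, ATG12–ATG5, the membrane marker PIP2;7 and the soluble marker UGPase. Divide each target/PIP2;7 ratio in the inhibitor pellet by that in the starved vehicle pellet. Resolve ATG8–PE on a 13% gel with 6 M urea, identifying it by its absence from an atg5 null.

Loss from the pellet with steady totals supports impaired recruitment or retention. Persistence or accumulation with less ATG8–PE suggests a block after binding, at or before lipidation. If both persist, suspect an assembly defect that spares lipidation. Crude pellets contain many membranes and sometimes aggregates, so they cannot prove phagophore localization.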